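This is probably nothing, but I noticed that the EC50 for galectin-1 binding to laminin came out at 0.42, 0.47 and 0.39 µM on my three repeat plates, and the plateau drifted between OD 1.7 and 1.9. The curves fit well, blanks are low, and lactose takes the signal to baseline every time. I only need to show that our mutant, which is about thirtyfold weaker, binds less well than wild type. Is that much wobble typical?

Yes, that's typical, and in fact rather tight. Your EC50s average 0.43 µM with about 10% variation, which is negligible beside a thirtyfold difference. Plateaus of 1.7 to 1.9 are expected from small changes in coating and development time.

Run the mutant alongside wild type, fit each plate separately and report the three EC50s for each. The mutant's should be near 13 µM, so if its curve doesn't plateau, simply give a lower limit.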